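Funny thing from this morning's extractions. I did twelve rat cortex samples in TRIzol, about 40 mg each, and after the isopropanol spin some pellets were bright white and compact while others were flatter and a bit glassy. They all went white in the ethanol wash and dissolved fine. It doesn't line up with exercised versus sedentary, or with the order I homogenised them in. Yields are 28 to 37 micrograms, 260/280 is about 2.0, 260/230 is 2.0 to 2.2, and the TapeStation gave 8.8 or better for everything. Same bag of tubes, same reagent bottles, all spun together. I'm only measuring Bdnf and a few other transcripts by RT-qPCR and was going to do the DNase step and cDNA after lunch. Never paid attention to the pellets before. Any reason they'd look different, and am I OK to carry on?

Yes, carry on. Your yields are sensible for 40 mg of cortex, the ratios are clean, and integrity of 8.8 or better is more than enough for RT-qPCR.

RNA pellets normally range from glassy to white after isopropanol. The difference most likely comes from how the precipitate packed against the tube and how much water and salt it trapped. Ethanol commonly turns them opaque, so all twelve going white and dissolving easily is just what you'd hope for.

Do the DNase step as planned, put the same amount of RNA into each reverse transcription (500 ng to 1 microgram suits most kits), and include no-RT controls, especially if your Bdnf primers sit within the single coding exon, where they will also amplify genomic DNA.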